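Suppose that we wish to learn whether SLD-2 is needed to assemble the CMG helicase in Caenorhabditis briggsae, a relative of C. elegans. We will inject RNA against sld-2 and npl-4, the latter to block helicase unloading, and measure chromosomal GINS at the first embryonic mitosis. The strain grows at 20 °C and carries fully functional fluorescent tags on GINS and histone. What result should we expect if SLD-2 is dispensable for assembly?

Tag interference is the customary worry, but these fusions are fully functional. The weakness lies in the interval between the event and its measurement, since a state that arises and subsides between observations goes unrecorded. In mouse lungs, a dye meant for resident macrophages appears briefly in dendritic cells during allergen challenge, possibly because they engulf labelled cells. Checks before and afterwards miss the episode.

Here the passing state would be GINS bound within a helicase that never starts. In C. elegans, SLD-2 depletion permits recruitment and impairs activation, yet little CMG remains at mitosis, perhaps because the inactive complex is fragile. We should suspect the same in C. briggsae. The chromosomes may be dim even if assembly succeeds, and we might announce a difference between species that does not exist.

Mitotic loss therefore cannot identify the failed step. First check, with a short EdU pulse, that replication in this species begins on chromosomes still condensed from meiosis. If so, deplete SLD-2 alone and film the female pronucleus from the end of meiosis II, alongside untreated and cdc-45 RNAi embryos. Either defect should delay decondensation. With licensing and nuclear GINS normal, an absence of GINS from those chromosomes would indicate failed assembly. If SLD-2 is needed only for activation, GINS should persist on them, accompanied by CDC-45.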